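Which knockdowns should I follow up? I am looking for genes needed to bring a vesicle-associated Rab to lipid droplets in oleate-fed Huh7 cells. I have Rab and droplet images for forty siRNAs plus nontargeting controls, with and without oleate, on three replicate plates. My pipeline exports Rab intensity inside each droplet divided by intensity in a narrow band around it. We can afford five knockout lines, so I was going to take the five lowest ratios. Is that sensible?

Check where the Rab sits before ordering anything, because your ranking could be backward. If its vesicles park beside droplets, successful recruitment brightens your band and lowers the ratio. A knockdown that blocks delivery would raise it. Switching to Manders would not solve this, since adjacent signal shares few pixels with the droplet.

Run line scans across droplets in the controls and each knockdown. If the two channels peak together, an overlap ranking is fine. Otherwise, rescore every well for proximity.

Apply median and top-hat filters and binarize both channels. In a sliding square, count droplet pixels (m), Rab pixels (p) and their union (u). Average min(m/p, p/m) × (m + p)/(2u) over squares containing both signals. Choose the square's size on separate control images and freeze it. Then rank genes by how consistently they reduce the oleate response across plates.

This index is only lightly tested and depends on mask area, which oleate and your knockdowns may change. Vary thresholds, count discarded squares, and confirm candidates by comparing vesicle-to-droplet distances with randomized positions in the same region. Pick your five from those that hold up.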